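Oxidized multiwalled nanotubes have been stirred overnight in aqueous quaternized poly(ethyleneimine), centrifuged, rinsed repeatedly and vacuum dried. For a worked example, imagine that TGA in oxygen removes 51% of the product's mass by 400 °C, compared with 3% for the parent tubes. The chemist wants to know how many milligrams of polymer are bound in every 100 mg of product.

The missing 51 mg comprises polymer plus whatever nanotube carbon burned beside it. Coating apparently promotes that burning, which the parent blank cannot reveal, so subtraction may overshoot two- or threefold.

Count nitrogen instead, using CHN analysis. With m milligrams of compositionally unchanged polymer, conservation gives 100N_product = mN_polymer + (100 − m)N_parent. Hence m = 100(N_product − N_parent)/(N_polymer − N_parent).

Illustrative readings of 2.3% for product, 0.2% for parent and 10.2% for the exact quaternized salt yield 21 mg, against 48 mg by subtraction. Since early combustion remains an inference, cross-check against polymer added minus polymer in the supernatant and rinses.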